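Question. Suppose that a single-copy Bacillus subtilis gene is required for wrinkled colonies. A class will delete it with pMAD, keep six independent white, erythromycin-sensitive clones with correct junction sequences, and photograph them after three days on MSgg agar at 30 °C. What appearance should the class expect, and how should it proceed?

Model answer. The clones are chosen by inspecting one locus, but their appearance depends on the entire genome. Wherever selection examines only a part, individuals that pass can still differ in the remainder.

True nulls should fail to wrinkle. A clone expressing the gene from another position would meet the same criteria, yet could wrinkle partly or fully, suggesting falsely that the gene is unnecessary. How many, if any, will do so cannot be predicted.

By an unknown route, pMAD construction can leave a displaced copy of a single-copy target, so a correct junction and lost markers do not prove a knockout. Before photographing anything, the class should confirm backbone loss and run a PCR using two primers within the deleted sequence. Controls are parental DNA, no template, and an unrelated locus from each clone. Any positive clone should be restreaked, retested from fresh DNA and rejected if positive again. Only those without the internal product should go onto MSgg.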